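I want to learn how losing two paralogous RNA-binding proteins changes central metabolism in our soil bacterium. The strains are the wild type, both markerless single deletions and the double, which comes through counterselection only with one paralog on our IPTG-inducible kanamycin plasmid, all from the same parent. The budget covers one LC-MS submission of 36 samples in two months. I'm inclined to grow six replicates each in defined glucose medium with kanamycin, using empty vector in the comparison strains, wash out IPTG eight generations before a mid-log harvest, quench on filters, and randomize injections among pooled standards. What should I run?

The cleanest sample for my question would have neither gene and no plasmid, so I should ask what actually rules that strain out. All I have is a failure to recover it during construction. The pair could be essential, but a slower-growing mutant or a crossover that favours the wild-type allele could give the same result. Two months leaves time to find out before I accept promoter leak and kanamycin in a metabolic experiment.

I'll dilute independent cultures of the double 1:1,000 daily in rich medium lacking IPTG and kanamycin, plate at each passage, and keep the earliest sensitive clones. PCR must confirm that both genes and the plasmid are gone. I'll also compare their genomes with the parent and the uncured strain, because every clone could share a suppressor acquired during construction.

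If they pass and grow on glucose, my submission will be six replicates each of wild type, both singles and the cured double, all without vector, drug or inducer, randomized among pooled standards. Depletion with residual protein measured remains my fallback.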